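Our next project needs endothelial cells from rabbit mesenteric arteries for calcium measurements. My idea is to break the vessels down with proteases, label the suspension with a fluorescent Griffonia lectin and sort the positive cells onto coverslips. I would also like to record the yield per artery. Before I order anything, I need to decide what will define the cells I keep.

A lectin reports accessible sugars, and those needn't belong to endothelium. This one stains smooth muscle instead in rat brain arterioles treated with Liberase TM and trypsin and labelled in EDTA buffer, although reports vary between labs. Rabbit mesentery may or may not behave that way, so I need to look. I'll stain a sample with lectin plus CD31 and CD11b antibodies that recognise rabbit cells. Anything positive only for lectin is probably smooth muscle, awaiting confirmation with muscle markers. My coverslips and yield figures will come from the CD31 gate.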